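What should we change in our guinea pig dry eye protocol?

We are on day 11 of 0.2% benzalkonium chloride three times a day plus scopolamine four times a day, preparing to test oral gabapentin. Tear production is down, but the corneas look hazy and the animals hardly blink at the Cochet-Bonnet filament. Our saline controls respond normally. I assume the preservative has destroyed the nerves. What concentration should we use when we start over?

Don't start over yet. Numbness is expected at this stage, probably from acute injury. Even with unchanged dosing, it typically gives way to hypersensitivity by day 21.

Have your vet examine those eyes today and confirm humane endpoints, as ulcers can develop and worsen. Where welfare allows, carry on and take your baseline on day 21. Do blink counts and eyelid opening first. Then work down from 60 mm, 5 mm at a time, until you get two blinks in three touches. Expect roughly 50 mm, against 25–30 mm for normal eyes.

Randomize when animals are more sensitive than controls, are still dry and staining, and are mostly free of edema and ulcers. The timing comes from just one lab, so if yours aren't there yet, reassess their condition and test again later.

Give gabapentin or vehicle from day 22 to day 35 without stopping either inducing agent. Compare groups on the same days, because vehicle animals tend to creep toward 60 mm. Check the corneas too, since fresh damage can pass for pain relief.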